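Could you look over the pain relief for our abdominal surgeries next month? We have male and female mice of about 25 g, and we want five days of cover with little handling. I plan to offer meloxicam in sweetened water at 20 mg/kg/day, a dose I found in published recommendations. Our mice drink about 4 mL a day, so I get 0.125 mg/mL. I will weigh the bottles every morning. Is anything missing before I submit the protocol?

Your arithmetic is right, but you should change the drug or the route. Bottle weights establish only the daily total. Mice drink mainly in darkness, and their meloxicam half-life is about 2.3 hours, so a high overnight level falls below the estimated therapeutic range during the day. Five days at your dose can also inflame the stomach and intestine, with weight loss and sometimes peritonitis, particularly in females.

Take this plan to your veterinarian.

1. Compare each candidate's half-life with the hours of low drinking. Without further intake, the fraction remaining is 0.5^(hours ÷ half-life). For meloxicam, that is 16% after six hours and 3% after twelve. Sweetener, fresh bottles and an early start will not close the gap, and a higher dose risks more injury.
2. Choose a drug with evidence of stable levels when given in water. Carprofen is better supported, although you must confirm that it relieves pain after your operation. Cover surgery and early recovery separately.
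3. Keep meloxicam for brief use. One subcutaneous injection of 5 mg/kg is reasonably tolerated and gives about six hours of estimated cover. Injecting every 12–24 hours leaves gaps, while frequent injections risk toxicity.
4. Validate any untested regimen in both sexes. Collect plasma at the ends of the dark and light phases, early and late in treatment. Examine stomach and small-intestine histology, since mice that look well can have patchy lesions.
5. Run your pain measures in treated, unoperated mice. Meloxicam treatment may weaken grip, reduce running and raise temperature, all of which could be mistaken for pain. Normal nesting and grimace scores do not establish safety.

Daytime pain on your original regimen is plausible but unproven, because the therapeutic range comes from dogs and cats and tissue effects may outlast plasma levels. The risk to the gut is reason enough to replace it.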